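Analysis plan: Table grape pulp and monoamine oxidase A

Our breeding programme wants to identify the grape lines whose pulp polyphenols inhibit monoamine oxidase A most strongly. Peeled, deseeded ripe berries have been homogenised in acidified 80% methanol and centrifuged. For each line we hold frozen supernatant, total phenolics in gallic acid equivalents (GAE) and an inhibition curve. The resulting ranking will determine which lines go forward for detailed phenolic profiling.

Rationale. Ranking on crude IC50 could reward a line for its protein. In apple flesh, this extraction leaves abundant thaumatin-like protein in solution, and the protein fraction alone inhibits the enzyme. Support comes from a single apple cultivar in vitro, so we will establish whether grape behaves similarly.

Detection. Extract corresponding to 20–35 mg of pulp will undergo reducing 15% SDS-PAGE with Coomassie staining, with sample buffer as the negative control. The apple protein appears near 33 kDa, but we will inspect the entire lane and identify bands only by mass spectrometry. Bradford estimates will be compared with band intensity because phenolics distort that assay.

Separation. Where protein is present, 1 mL of extract will be applied to a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, monitored at 280 nm. Using apple as a guide, we expect protein around 0.6 column volumes. Phenolics adsorb to the resin, so collection will continue well beyond one volume. A final pool will be eluted with 1 mL of 1 M NaOH and promptly neutralised to limit degradation.

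Verification. Each phenolic pool must lack the protein bands on a second gel. Its GAE will then be measured afresh.

Primary outcome. Crude extract, protein fraction and phenolic pools will be assayed against matched buffer blanks. Lines will be ranked on the IC50 values of corresponding protein-free pools, in GAE. Protein potency will be reported separately in protein units, acknowledging that bound phenolics may contribute.

Secondary outcome. The protein's share of activity will be estimated as crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50, with the IC50 values in µM GAE and µM protein respectively. This assumes additive effects, which may not hold, so it will never replace measurement after protein removal.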